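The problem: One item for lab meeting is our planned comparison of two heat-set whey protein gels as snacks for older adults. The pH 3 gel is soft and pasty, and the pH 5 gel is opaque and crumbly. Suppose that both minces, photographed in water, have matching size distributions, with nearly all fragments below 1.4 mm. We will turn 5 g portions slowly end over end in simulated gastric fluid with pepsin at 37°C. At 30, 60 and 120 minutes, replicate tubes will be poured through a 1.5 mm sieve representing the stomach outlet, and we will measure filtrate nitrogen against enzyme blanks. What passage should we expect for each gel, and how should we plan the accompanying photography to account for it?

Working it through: Since nearly all fragments start below the sieve opening, the simple expectation is almost complete passage of both gels by 30 minutes. Filtrate nitrogen includes small intact particles as well as dissolved protein, so this would hold even with little proteolysis. It assumes, however, that fragments separate in water stay separate in gastric fluid.

Pepsin nitrogen is covered by the blanks. Swelling could push the largest pieces beyond 1.5 mm, especially as the pH 5 gel gains charge in acid, but its coarse, tightly aggregated structure should swell only modestly. Its crumbly pieces also seem more likely to abrade than to stick together.

The pasty gel raises a different possibility. From general knowledge of whey proteins, gels set at pH 3 are fine-stranded and have few disulfide crosslinks, so their surfaces can deform and reform physical bonds. In water, their positive charge helps keep fragments apart. Gastric salts screen that repulsion, while slow tumbling at 37°C repeatedly brings soft pieces together with little force to separate them. The mince could therefore gather into lumps far larger than the outlet. Pepsin should attack this weak network readily and might disperse it first, but a lump would expose much less surface and could persist.

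Matching photographs in water cannot distinguish these outcomes. Photographs taken after rinsing or spreading the digest could also destroy the very clumps responsible for retention, leaving low filtrate nitrogen to be misread as resistance to pepsin.

The working prediction is that most of the pH 5 gel passes at the first sampling, while the softer pH 3 gel clumps and passes less at 30 and 60 minutes, possibly catching up by 120 as it erodes. Confidence is fairly high for the crumbly gel and moderate for the reversal. Each tube should be photographed with a scale, in its own gastric fluid, just after mixing and immediately before pouring, followed by the undisturbed residue on the sieve, with no rinsing or dispersal before either picture.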